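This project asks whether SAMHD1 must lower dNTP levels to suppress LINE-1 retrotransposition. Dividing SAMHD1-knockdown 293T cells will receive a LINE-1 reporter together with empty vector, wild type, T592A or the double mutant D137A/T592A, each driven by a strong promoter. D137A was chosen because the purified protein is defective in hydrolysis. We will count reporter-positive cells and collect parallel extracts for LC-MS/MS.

Interpretation of the reporter will wait for the dNTP measurements. Overexpressed D137A can still deplete dNTPs, so we expect this allosteric mutation to leave pools between empty vector and wild type. Lost restriction would therefore not demonstrate lost hydrolysis.

We will add the catalytic mutation D207N, in both backgrounds and at matched expression, as the null. For each dNTP, we will calculate retained depletion as R = (empty vector − mutant) / (empty vector − wild type), with uncertainty across independent transfections. D207N should fall near zero and T592A near one. Single-nucleotide incorporation will check the ranking.

Restriction will be scored separately. If the double mutant loses restriction but retains some depletion, we will not conclude that restriction requires hydrolysis, since either insufficient depletion or loss of another function could explain it.

Evidence for residual activity is limited and laboratories disagree, so a pilot will check it in our cells. Any residual depletion will be retested at lower expression and in knockout cells.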